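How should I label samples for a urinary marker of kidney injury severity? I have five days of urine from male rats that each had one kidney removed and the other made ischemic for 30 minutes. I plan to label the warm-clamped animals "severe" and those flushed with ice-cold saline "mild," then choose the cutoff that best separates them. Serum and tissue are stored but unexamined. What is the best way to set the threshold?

Urinary injury markers reflect tubular damage, which here depends on what filled the kidney. Brief warm clamping causes mild damage, whereas cold saline can cause deeper, more persistent injury. Your labels may therefore be backwards.

Results differ among labs, so check your stored samples first. Grade each rat by creatinine and blinded necrosis scores, then fit the cutoff to those grades.

For a gentler flush next time, use 4 °C preservation solution. It benefits from the cold, while saline does similar harm at 4 and 15 °C.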